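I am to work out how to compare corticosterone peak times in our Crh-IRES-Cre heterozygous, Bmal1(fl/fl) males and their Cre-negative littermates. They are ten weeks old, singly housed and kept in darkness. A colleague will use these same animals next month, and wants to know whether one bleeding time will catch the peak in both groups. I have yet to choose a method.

This looks like a comparison that surviving normal cells could spoil, by doing the job of those that lost the gene. One copy of this driver can leave BMAL1 in paraventricular CRH neurons and the hormone rhythm intact, probably through partial recombination. Results elsewhere are mixed, so anyone judging that clock's importance should check by staining, and be ready to use two copies with homozygous Cre-only controls.

But the error requires an inference about the gene, and I am making none. My colleague needs the peak times of these very mice, however much BMAL1 they retain. I will use them as they are, collect feces in four-hour bins for three days, and compare individual peak times, remembering that fecal peaks trail those in blood.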